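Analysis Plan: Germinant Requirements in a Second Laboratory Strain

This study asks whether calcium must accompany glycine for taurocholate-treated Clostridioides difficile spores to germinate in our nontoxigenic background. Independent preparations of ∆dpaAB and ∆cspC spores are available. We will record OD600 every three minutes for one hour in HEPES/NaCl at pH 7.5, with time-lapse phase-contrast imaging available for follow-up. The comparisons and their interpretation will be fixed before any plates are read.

Use untreated buffer with no added calcium as the primary test condition, preserving its trace background. A depleted condition would confound loss of the co-germinant with loss of the low-micromolar calcium that germination apparently requires.

Primary wells will contain 0.2% taurocholate and 50 mM glycine, with or without 2 mM CaCl2. We will calculate percentage loss as 100 × (1 − final OD/initial OD) and subtract the corresponding ∆cspC value. A reproducible loss without supplementation, confirmed by imaging if weak, will mean that the calcium signal is dispensable. Before accepting a negative, we will check responsiveness in 1% taurocholate with 10 mM glycine.

Depletion will be analyzed separately. Because the threshold may vary with strain and reagents, we will test 0, 2, 4, 5, 6, 8, 10, 25 and 50 µM EGTA. The lowest dose that largely prevents germination will define four arms: no addition, EGTA, equimolar CaCl2, and both. Inhibition with at least partial rescue will support a trace requirement. If calcium alone stimulates, we will report the roles as unresolved. No outcome will be described as calcium-independent germination or proof of a cofactor.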